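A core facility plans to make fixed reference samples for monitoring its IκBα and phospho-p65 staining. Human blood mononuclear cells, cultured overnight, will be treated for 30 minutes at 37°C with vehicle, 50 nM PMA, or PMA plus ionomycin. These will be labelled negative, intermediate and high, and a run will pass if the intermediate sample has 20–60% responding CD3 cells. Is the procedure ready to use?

The scheme makes its middle level by leaving out one of two stimuli. That works only if the measured event depends on both. Pairs of stimuli are often chosen to produce a finished cellular function, and an individual signal along the way may answer to just one of them.

In this case the pair is designed for cytokine production, but the reference measures early NF-κB signaling. PMA is probably sufficient for that because protein kinase C can activate IκB kinase. The intermediate sample will thus contain far more responders than intended. Good runs could fail, while poor staining that blurred the shift could bring a run into the passing range.

The procedure needs revision. PMA alone, at 50 nM for 30 minutes, activates NF-κB in essentially the entire T cell and B cell populations, and should be labelled the lymphocyte positive. It gives no robust monocyte response, so a reference for that gate needs 100 ng/mL ultrapure LPS.

Replace the percentage window with limits on the fall in median IκBα and the rise in median phospho-p65, set in a pilot against each lineage's vehicle. A threshold can cut through a single shifted peak and make it seem partly negative. If a mixed reference is still wanted, combine vehicle-treated and PMA-treated cells in known proportions after fixing and washing them.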